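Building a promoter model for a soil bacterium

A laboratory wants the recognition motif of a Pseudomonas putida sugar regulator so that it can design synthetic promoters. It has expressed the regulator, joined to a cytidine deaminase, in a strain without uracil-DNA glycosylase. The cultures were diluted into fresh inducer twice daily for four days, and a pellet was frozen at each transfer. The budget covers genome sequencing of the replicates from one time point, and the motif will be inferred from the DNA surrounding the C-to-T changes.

A motif built from the last pellets could rest on a depleted set of sites. Although edits are inherited, their frequency can peak early and then fall across promoters during continued induction, probably because edited cells are outgrown. First Sanger sequence several strong and weak known targets from every pellet. Plot each promoter's most edited base against time, sequence genomes from the peak, and derive the motif from those. If that check is impossible, choose 24 hours, remembering that this default has narrow support and may not suit your strain.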